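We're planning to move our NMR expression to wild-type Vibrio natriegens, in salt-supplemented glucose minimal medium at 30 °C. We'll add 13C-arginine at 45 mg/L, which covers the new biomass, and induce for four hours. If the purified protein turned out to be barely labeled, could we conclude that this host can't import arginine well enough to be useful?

Not from one dose. You would be judging a self-sufficient organism at an amount that just covers its theoretical needs. Cells can dilute a supplement with their own product or consume it in other ways, so poor labeling can coexist with good uptake. Your Vibrio makes arginine, and you might reject a host that only needed more.

In ordinary E. coli, a biomass budget can fall short despite feedback inhibition and available glucose and ammonium. Labeling follows a sigmoid, remaining low to about 40 mg/L and passing 85% at 80–120 mg/L, possibly because arginine is diverted. Labs disagree even for E. coli, so for Vibrio this is only a suspicion.

Grow small cultures at 40, 60, 80, 120 and 160 mg/L, and measure incorporation in each. If it climbs, fit a sigmoid and take the lowest plateau dose. If it stays low, test uptake directly.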